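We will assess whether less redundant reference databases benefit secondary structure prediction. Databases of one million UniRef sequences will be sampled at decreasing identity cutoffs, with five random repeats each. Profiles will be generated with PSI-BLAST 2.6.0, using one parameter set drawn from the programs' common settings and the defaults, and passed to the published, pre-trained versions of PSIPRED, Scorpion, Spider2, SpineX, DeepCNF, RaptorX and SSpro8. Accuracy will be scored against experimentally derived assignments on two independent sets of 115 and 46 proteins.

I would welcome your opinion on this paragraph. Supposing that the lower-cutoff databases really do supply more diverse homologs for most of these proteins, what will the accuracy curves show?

These predictors draw much of their accuracy from the substitution patterns in a profile. With database size fixed at one million sequences, lowering the identity cutoff replaces near duplicates with more distinct sequences. If that supplies more diverse homologs, as supposed, the profiles will better describe what each position tolerates.

One concern is that a single PSI-BLAST version and parameter set differs from what each program was trained with. That could cost a program perhaps a point or so, as a rough estimate, and could alter close rankings. However, the same settings apply at every cutoff, so the mismatch should mostly shift each curve vertically. To reverse the trend, it would have to worsen specifically as profiles became more diverse. That is unlikely, since the inputs remain ordinary PSI-BLAST profiles and the programs were generally trained on diverse alignments from larger databases.

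A second concern is that some packages can bypass the profile. SSpro8 can copy assignments from structural templates, which could raise and flatten its curve if the test proteins have matches. This affects one program and is avoided by using its template-free mode. The paragraph should state that choice and confirm that each program uses the supplied profiles.

The curves should show accuracy rising modestly as the identity cutoff falls, for most or all of the seven programs and on both test sets. A rough expectation is one to a few percentage points across the range, possibly levelling off at the lowest cutoffs as the added diversity saturates. The 46-protein set will give a less precise estimate, and eight-state scores will sit below three-state scores while following the same direction. The design supports the conclusion that less redundant databases improve prediction at a fixed size, although absolute accuracies may fall below those obtained with each program's full database.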